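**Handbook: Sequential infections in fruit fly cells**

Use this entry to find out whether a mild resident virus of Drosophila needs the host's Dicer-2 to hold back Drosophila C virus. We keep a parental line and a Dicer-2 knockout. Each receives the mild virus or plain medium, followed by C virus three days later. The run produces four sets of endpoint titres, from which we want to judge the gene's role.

1. Give each line the mild virus alone and follow it until harvest day. A virus tolerated by normal cells may kill those without RNA interference, lowering C virus yield without any specific protection. The evidence comes from limited mosquito cell work, so this step tests whether it happens in ours.
2. Inspect those wells and run MTT. Express viability as 100 × infected signal / mock signal for the same line, because appearance alone can miss losses.
3. Equalise densities at challenge and keep controls given only C virus. These establish the baseline, but neither detects injury that the mild virus causes later.
4. Score protection as log10(C-virus-only titre / doubly infected titre). Record viability next to it so readers can see whether protection tracks injury.
5. Judge the gene only if both lines remain comparably healthy. Protection in a sick knockout does not even show that Dicer-2 is dispensable, since injury may have replaced the normal mechanism.
6. If the knockout sickens, try persistently infected cultures that have regained normal growth. Treat them as supporting evidence, because their resident virus levels may also be lower.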